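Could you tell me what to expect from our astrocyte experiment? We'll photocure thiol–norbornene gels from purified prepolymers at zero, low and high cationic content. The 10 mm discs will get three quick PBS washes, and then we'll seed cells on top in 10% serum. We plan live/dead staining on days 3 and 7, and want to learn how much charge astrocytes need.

People often worry about light damage with photocured gels, but your cells arrive after the lamp is off.

I'm more interested in the short wash between making a bulk material and testing it. Clean ingredients don't guarantee a clean product, and anything unbound inside can seep out during culture. Should your variable happen to counteract its effect, you'll see a strong trend that says little about what cells need from the network itself.

In the related thiol–acrylate gels, brief rinsing leaves neutral and weakly charged formulations poor hosts for glioblastoma cells, while highly cationic ones do well. Residues are the probable reason, though none has been identified. Once dialyzed and disinfected, neutral gels can do about as well as highly charged ones. Your chemistry and cells differ, so I only suspect that your top formulation will win by a misleading margin. Few dead cells wouldn't reassure me, since unattached cells wash away.

You can find out by dialyzing some finished discs of every formulation against plenty of water for several days, with daily changes. Don't assume overnight will do. Disinfect them for an hour in 70% ethanol, and prepare rinsed discs both with and without ethanol. Give all of them three sterile PBS washes and an hour in medium at 37°C, then seed together. If the neutral gels rise to meet the charged ones, your astrocytes don't need the charge under these conditions.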